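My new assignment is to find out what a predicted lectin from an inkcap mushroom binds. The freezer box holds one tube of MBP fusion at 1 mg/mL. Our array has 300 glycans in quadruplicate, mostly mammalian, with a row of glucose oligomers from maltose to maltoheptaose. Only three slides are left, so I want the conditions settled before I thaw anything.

That glucose row will attract the tag. Would 10 mM maltose cover it? It sounds ample at ten thousand times Kd, yet MBP can still cling to the tighter-binding spots from maltotriose upward. Soluble maltotriose has around six times the affinity, so I'll use that: 10 mM with the protein and antibodies, then 1 mM in each wash.

The evidence is slim, particularly for washing, so my other two slides get MBP alone, one blocked and one unblocked. I mustn't interpret a dark row as proof that the lectin ignores α-glucans.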